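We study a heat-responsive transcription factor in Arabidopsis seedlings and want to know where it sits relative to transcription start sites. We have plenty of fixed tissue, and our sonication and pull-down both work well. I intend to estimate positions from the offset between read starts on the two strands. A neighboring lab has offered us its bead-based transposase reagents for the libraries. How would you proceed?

A sonicated fragment captured through its crosslink spans the binding site, so forward reads start to the left and reverse reads to the right. Preserve those ends by ligation. Tagmenting on beads mixes the strands across the site and can select longer molecules, blurring your distances.

Sonicate to consistently short lengths, pull down, elute, reverse crosslinks and purify. Then end-repair, A-tail, ligate adapters and amplify. Measure the strand offset d, shift each strand inward by d/2, and take smoothed summits. Evidence comes from a few yeast factors, so check separation at your own isolated motifs.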